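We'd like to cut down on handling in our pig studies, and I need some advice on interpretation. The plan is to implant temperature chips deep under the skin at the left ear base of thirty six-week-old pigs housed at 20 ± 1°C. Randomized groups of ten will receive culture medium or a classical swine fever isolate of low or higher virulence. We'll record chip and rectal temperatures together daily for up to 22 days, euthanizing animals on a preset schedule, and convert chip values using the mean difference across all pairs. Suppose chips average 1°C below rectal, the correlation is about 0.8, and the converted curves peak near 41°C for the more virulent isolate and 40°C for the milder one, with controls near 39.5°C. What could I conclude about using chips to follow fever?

The main thing to weigh is whether the chip-to-rectal gap stays constant. Skin vessels constrict as fever rises, the implant site may be warm while healing, and scheduled euthanasia changes which pigs contribute. A pooled correction cancels none of this, and it makes the overall means agree by construction. However, a deep implant in a steady room is fairly well buffered, and the controls share the healing and growth. I would roughly expect shifts of a few tenths of a degree. That could blur the mild group's 0.5°C rise, but hardly the 1.5°C rise, and adding a constant cannot create differences between groups. Your paired readings let you check by plotting the gap against day for each group.

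Individual scatter matters more. If temperatures have a standard deviation of roughly 0.7°C, a correlation of 0.8 implies about 0.4°C of scatter in the differences, so single converted readings could miss by 0.8°C or so.

You could conclude that the chips follow group fever curves and distinguish a marked response from a mild one, reading about 1°C low at this site and room temperature. Treat the mild rise as less precisely measured, and confirm rectally when an individual pig's reading determines a fever classification or humane endpoint.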